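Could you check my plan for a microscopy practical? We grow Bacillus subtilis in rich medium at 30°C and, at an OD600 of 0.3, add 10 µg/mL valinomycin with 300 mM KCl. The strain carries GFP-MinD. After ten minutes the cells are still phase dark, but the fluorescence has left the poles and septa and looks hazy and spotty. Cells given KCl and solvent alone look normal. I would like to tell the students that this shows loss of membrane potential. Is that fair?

Most people would read the lost pattern as depolarization, and here that is right. Expecting a protein to lose its grip misleads when it binds independently of the potential and follows fluid membrane domains, as MurG apparently does. Valinomycin clusters those domains, leaving MurG on the membrane in large and small foci. Your reporter is MinD, which needs the potential to bind properly, and your drug is a known depolarizer. Go ahead and have the students count cells with and without polar and septal signal in both samples, using the same exposure.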